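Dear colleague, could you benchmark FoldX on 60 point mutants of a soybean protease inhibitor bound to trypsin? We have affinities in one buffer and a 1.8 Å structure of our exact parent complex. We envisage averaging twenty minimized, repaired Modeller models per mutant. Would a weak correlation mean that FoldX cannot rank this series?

A distant template is the customary worry, but yours is the parent itself. What catches my eye is that the replicates have a common origin, and faults inherited by every replicate never average away. Remeasuring one PCR product from long DNA repeats similarly reproduces peaks that an independent reaction may not show.

Here the common origin is Modeller, and its faults could be mistaken for a failure of FoldX.

A weak result would therefore implicate the two programs jointly. For one antibody system, Rosetta models roughly double FoldX's correlation, for uncertain reasons. I can only suspect this for your inhibitor, so I propose building twenty models of every mutant and the parent with each builder, leaving template and minimization alike. Bootstrapping the difference over mutants should show whether the builder matters, and we would verify any gain on held-out mutants before deciding about FoldX.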